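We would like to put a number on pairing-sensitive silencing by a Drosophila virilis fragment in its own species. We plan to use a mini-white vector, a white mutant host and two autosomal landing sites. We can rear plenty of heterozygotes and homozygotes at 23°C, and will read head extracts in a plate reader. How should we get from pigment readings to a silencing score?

Any score will compare your homozygotes with what they would have been without silencing, and nothing you list measures that. Fill such a gap by decree, and the quantity you estimate soaks up whatever you got wrong. In pollution accounting, treating gas burning as absent can swell the share assigned to burning garbage with little sign of trouble, probably because the two emit some of the same marker chemicals.

For you, the tempting decree is that pigment follows copy number. In melanogaster it often doesn't: depending on the site, homozygous mini-white alone can give four or more times the heterozygous pigment, and we don't know why. Should that carry over to virilis, a silenced line could double and look inert.

Find out by integrating the fragment-free vector at both sites. Read both zygosities of test and control together, matched for age and sex, starting with 30 to 50 heads per extract and checking that pale samples clear background. For each site, divide the test heterozygote/homozygote ratio by the control's. Report all four values, and treat scores convincingly above 1 as silencing.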